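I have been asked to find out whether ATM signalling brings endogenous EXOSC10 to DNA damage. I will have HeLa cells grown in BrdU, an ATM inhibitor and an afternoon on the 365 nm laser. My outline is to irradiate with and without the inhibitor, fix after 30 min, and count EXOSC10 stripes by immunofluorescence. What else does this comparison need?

Above all, I need visible stripes in the control, or I cannot tell whether the inhibitor removes them. My outline puts that at risk, since HeLa cells pack EXOSC10 into their nucleoli and its stripes image poorly. After 1 h in 40 nM actinomycin D, it spreads into the nucleoplasm and the stripes are more obvious. I must resist adding extra, because this dose hits RNA polymerase I preferentially and inhibiting polymerase II hampers recruitment.

I will first try actinomycin D against vehicle, without the ATM inhibitor and at matched exposures. Clear vehicle stripes would let me drop it. Failing that, I want better EXOSC10 stripes and no brighter γH2AX.

ATM helps make γH2AX, so I also need to confirm that I can still locate tracks in inhibited cells. Then I can count the fraction carrying EXOSC10 in 20–30 cells per preparation, and my conclusion will concern pretreated cells.

Assuming the pilot supports it, both the ATM inhibitor dishes and their controls will get the same hour at 40 nM before the laser.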